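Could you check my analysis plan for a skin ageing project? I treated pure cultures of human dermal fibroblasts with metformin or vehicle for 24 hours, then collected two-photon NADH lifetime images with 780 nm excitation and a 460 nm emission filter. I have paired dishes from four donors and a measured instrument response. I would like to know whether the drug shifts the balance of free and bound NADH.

The standard two-component analysis suits your data. In skin work, it can mislead when the cells are rich in keratin, whose roughly 1.5 ns fluorescence passes for bound NADH, especially with excitation from about 780 nm upward. Your cultures are dermal fibroblasts, which build their intermediate filaments from vimentin. With no keratin to contribute, you can use the images you have.

1. Outline the cytoplasm of each cell, and use the same binning in both groups.
2. Fit a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with your instrument response, and inspect the residuals.
3. Assign the fast component, normally near 0.4 ns, to free NADH and the slow one to bound NADH.
4. Calculate a₁/a₂ and the mean lifetime, τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), for each cell.
5. Compare metformin with vehicle within each donor, counting donors as your replicates.

A higher a₁/a₂ with a shorter τm would indicate a shift toward free NADH. As usual, label the signal NAD(P)H, because NADPH shares its emission band.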